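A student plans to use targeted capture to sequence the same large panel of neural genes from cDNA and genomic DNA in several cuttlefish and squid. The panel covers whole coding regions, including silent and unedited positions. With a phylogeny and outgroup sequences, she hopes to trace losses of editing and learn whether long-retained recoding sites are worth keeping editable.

**1. Should she exclude edits that return a protein to its ancestral state?**

No. Such sites are edited more frequently and more heavily than other nonsynonymous sites, but their history establishes only that G was formerly tolerated. Writing them off as compensation risks undercounting adaptation. Editability is probably useful at some shared, strongly edited sites.

**2. What must she establish before interpreting losses?**

She needs to know which sites were edited at the start of each ancestor-to-descendant path. Even deep capture cannot reveal former editing at a genomic G, so she leaves the tested descendant out of that call. She requires editing in two or more species off the path, with at least one descending from the ancestor.

She then compares conversion to G at recoding and synonymous edited sites. Different labs find opposite orderings, so she repeats this with other species sets and, separately, other calling rules.

**3. How should she test the sites and decide?**

Her initial null gives every site a simple preference for A or G. On each path, she counts nonsynonymous and synonymous ancestral sites edited above 10% (N and S) and below 5% (Nw and Sw). She assumes that weak sites prefer A and that selection clears stronger unwanted editing at least as well. Up to NA = S × Nw/Sw then prefer A, and NG = N − NA or more prefer G.

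Local sequence constraint could also slow substitution. She therefore measures nonsynonymous and synonymous A-to-G rates, RN and RS, both within and beyond 200 bases of recoding sites, using similarly conserved unedited adenosines in the panel's edited genes.

The predicted count is NA × RN + NG × RS, which is a minimum provided these rates apply to edited positions and G-preferring sites attain at least RS. She runs a million null simulations incorporating sampling error in rates and counts, and takes P as the fraction at or below her actual count. She also tries alternative trees and cutoffs.

If any check removes or reverses the deficit, she should report that sensitivity and give no adaptive share. If it survives them all, she should report collective support for useful editability, making no claim about single, weak or species-specific sites.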